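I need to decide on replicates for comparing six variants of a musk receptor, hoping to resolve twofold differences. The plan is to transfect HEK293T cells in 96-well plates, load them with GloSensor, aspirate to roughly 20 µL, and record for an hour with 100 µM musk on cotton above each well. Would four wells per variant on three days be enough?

Before counting wells, I should think about that "roughly 20 µL". A step that eases delivery is also setting, loosely, the conditions in which my sensor lives. If a sensor's output depends on those conditions, uneven handling turns into apparent biology, and repetition won't remove any bias that follows my pipetting order.

For these cells, less medium means less response, possibly through drying, osmotic stress or loss of substrate. A column that I habitually aspirate harder could look like a defective variant on all three days.

Even perfectly matched wells at 20 µL should give only about a third of the peak available at 50 µL, although the vapor has less liquid to cross. Musk being hydrophobic doesn't rescue that. I'll keep three independent days, and choose the well count from the scatter on a pilot plate. For both pilot and comparison, every well gets a measured 50 µL.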